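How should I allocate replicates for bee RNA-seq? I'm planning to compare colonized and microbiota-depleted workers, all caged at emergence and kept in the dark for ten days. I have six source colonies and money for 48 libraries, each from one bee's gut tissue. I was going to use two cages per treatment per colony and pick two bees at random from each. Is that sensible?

With a cohort defined by age, it's worth asking whether some members will have matured faster, because an unequal share of them can distort a comparison. Caged workers do split into nurse-like and forager-like states by day 8. For brain sequencing, where that split can involve many more genes than colonization does, you would budget for extra bees and classify them by cuticular hydrocarbons first.

The distortion requires a tissue that responds strongly to state, and you are sequencing gut, where state makes little difference to expression. Keep your 24 cages and two random bees from each. Spread treatments across library batches, and fit treatment and batch, with cage nested in colony as random effects.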